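Fluorescent dextran is meant to report how fast cells drink. Yet fly cells start expelling it within minutes, so a drug that slows both intake and release can seem inert after long labelling.

Similarly, staining chilled macrophages for a surface fat transporter can rank their fat uptake backwards, possibly because some keep transporter inside until warmed. Both assays sample one location while material moves between several.

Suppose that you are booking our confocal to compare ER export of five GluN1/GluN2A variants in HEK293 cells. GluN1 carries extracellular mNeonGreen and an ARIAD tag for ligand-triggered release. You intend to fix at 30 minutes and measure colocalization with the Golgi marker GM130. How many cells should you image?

That depends on the readout, and yours also samples one stop on a route, where occupancy needn't track throughput. Receptors may move on like the dextran, or be outside the region examined, as suspected for the transporter. Exported and retained variants could then look alike even in a large sample.

Plan for a flat curve: GluN1/GluN2A can reach the surface by 60 minutes with no detectable Golgi buildup, for reasons still unproven. Findings differ between labs, so book a pilot of both readouts, including GluN1/GluN3A, which does enrich there by 30 minutes. If your wild type rises only at the surface, compare variants by unpermeabilized anti-mNeonGreen staining at 60 minutes, divided by native fluorescence. Allow at least 50 cells per condition across independent transfections, including unreleased controls.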